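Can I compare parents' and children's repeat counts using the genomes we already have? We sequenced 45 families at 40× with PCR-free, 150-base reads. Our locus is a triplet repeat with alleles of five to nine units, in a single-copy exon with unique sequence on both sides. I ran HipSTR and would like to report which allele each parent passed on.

Yes, use your HipSTR calls. Short-read counts become unreliable when longer alleles lie in repetitive sequence, such as an Alu element, because few reads cross the repeat and anchor on both sides. Exact comparisons there call for deep long-read amplicons from everyone, with a subset sized independently.

Your repeat is at most 27 bases long and has unique flanks, so both alleles should have plenty of well-placed spanning reads. Apply the usual depth and quality filters, check Mendelian consistency, and report transmission wherever the parental genotypes are informative.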